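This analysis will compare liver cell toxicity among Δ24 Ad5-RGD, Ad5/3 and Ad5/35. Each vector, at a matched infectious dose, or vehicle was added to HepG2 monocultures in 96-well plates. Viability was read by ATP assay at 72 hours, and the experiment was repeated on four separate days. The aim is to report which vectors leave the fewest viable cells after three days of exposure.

These readings arise when the cells remaining in a well are lysed and their ATP drives a light-producing reaction. The signal reflects the net effect of growth, death and metabolic change over the exposure.

A lone late measurement can mislead when it is a serum enzyme from an intravenously dosed mouse. There, capsids can kill Kupffer cells early, and the released enzymes may clear before expression-linked injury would appear. Such work needs samples at about 12 and 48–72 hours, with timing checked locally because laboratories report differing courses. HepG2 monocultures contain no Kupffer cells, and the endpoint here is the remaining viable population, so the 72-hour reading answers the question.

We will subtract the medium-only background, average technical replicates and log-transform the means. Treatments will be compared by ANOVA with experimental day as a block, followed by Tukey's test. Results will be reported as percentages of vehicle with 95% confidence intervals. No earlier reading will be added, and conclusions will be limited to this cell line.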